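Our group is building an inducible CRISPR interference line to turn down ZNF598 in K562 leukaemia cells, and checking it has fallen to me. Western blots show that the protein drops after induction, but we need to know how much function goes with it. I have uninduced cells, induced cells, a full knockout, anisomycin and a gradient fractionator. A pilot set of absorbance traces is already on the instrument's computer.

The decision that matters most is which features I score. Halfmers appeal to me because a split ribosome can leave its 40S on the mRNA. Yet anisomycin produces them without ZNF598, possibly as stalled initiation complexes, though that is unproven. If unchanged halfmers supplied half my score, a perfect knockdown would look half effective. Normalising them to the knockout would just amplify noise through a tiny denominator.

What ZNF598 loss suppresses is the movement of polysomes into both 60S and 80S. I would not have predicted the 80S from simple splitting, but it belongs in the score. My plan follows from that.

1. I will run an anisomycin time course near 500 nM and pick the time that best separates uninduced from knockout cells.
2. I will profile uninduced, induced and knockout cells, with and without anisomycin, in biological replicates.
3. I will integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, separating halfmer shoulders identically throughout and reporting them separately.
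4. For each region, I will calculate Δ as the anisomycin fraction minus its matched unstressed fraction, including for the knockout.
5. I will calculate inhibition as 100 × (Δuninduced − Δinduced)/(Δuninduced − Δknockout).
6. I will average the regions whose controls differ well beyond noise, confirm that they agree, and take error bars from the biological replicates.

Then I need to examine the unstressed traces, since lighter ribosome loading could pass for inhibition. If they shift, I will assess elongation by harringtonine runoff with puromycin labelling, because the polysome-to-monosome ratio cannot establish speed. I will also induce the same system in a knockout background, where any ZNF598-dependent effect should vanish.

The evidence for this score is limited to gene deletion in one neuroblastoma line. My controls must show the expected directions in K562, and I will not assume that the percentage tracks protein abundance linearly.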